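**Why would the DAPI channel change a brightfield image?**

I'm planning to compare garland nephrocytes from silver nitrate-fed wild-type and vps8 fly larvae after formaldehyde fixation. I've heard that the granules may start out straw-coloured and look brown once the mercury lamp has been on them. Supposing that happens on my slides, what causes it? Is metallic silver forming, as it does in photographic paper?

**Best answer**

Possibly. Reduction of silver compounds to the metal is plausible but unproven, and the light could instead be darkening something else in the lysosomes. The dependable part is the result: after brief UV, fixed wild-type garland cells contain clear brown granules and vps8 cells contain almost none.

You can use that without settling the chemistry. Shielding may leave the inclusions yellowish, and casual viewing doses them unevenly. Give every sample, silver-free controls too, 10 seconds of mercury light through the DAPI filter before brightfield photography. Credit the browning to silver if those controls develop no brown granules.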